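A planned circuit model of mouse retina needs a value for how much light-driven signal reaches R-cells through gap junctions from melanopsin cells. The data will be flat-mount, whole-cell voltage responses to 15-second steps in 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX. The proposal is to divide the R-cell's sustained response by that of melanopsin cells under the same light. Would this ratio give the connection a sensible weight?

Let M be the melanopsin cell's sustained voltage change and k the fraction transferred. If coupling were the only input, the R-cell's response would be V = kM, and V/M would equal k.

But these three drugs leave R-cells with some OFF input, which holds them hyperpolarized during illumination and can trigger bursts afterward. Call that negative contribution L. With roughly additive signals,

V = kM + L, so V/M = k + L/M.

Even an uncoupled cell would therefore receive a nonzero, negative weight, and real coupling could be masked.

Shrink L by adding 1 μM ACET, which blocks most of the leftover input. Measure V from the lower voltage envelope during the step's last five seconds, relative to baseline. Not all labs obtain the same result, so determine your own L by recording before and after ACET, alongside cells kept equally long without it.

Calculate the ratio only from recordings in ACET. If a slow depolarization remains and grows with intensity, test its dependence on gap junctions before assigning the weight. If healthy cells are flat, leave the connection out.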